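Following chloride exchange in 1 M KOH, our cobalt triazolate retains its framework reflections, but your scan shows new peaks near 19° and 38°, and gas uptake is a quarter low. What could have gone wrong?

Most likely the KOH has dissolved part of the framework and reprecipitated the cobalt as beta cobalt hydroxide. Assuming copper radiation, its strong reflections fall near 19° and 38°. The surviving framework still diffracts normally, while the hydroxide adds mass with little porosity and may block pore entrances.

To confirm it, look for further peaks near 32.5° and 51.5°, a sharp IR band around 3630 cm⁻¹ (the framework's own OH can lie close by), and thin hexagonal plates by electron microscopy. Linker in the spent base, detected by UV or NMR, would show that the framework has been attacked.

Oxidation is the next possibility, because cobalt(II) oxidizes readily in aerated base. Cobalt oxyhydroxide has its main peak nearer 20°, while Co3O4 gives peaks near 19°, 31° and, most strongly, 37°. A brown or black color points that way. Trapped potassium salts or water could also lower the uptake, but explain those peaks less well. Check for potassium by EDS or ICP, and make sure you used the degassed mass.

For the next attempt, I'd use fresh parent and a weak base. If yours is Co2Cl2(bbta), give it three 24 hour soaks in fresh 1 M aqueous ammonia at room temperature, using 1 mL per mg. That holds hydroxide at only about 4 mM and replenishes it as it is consumed. Results vary between labs, and ammonia can extract cobalt, so test 30 to 50 mg first. Follow the Cl/Co ratio and powder pattern after each cycle, stopping when chloride levels off or the new peaks begin to appear. Soak in water for three days, changing it daily, until near neutral. Exchange into methanol, activate under vacuum (160 °C for 12 hours for bbta), store under nitrogen and check that uptake recovers.

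For a different triazolate, or if ammonia fails, also try 0.01 and 0.1 M KOH at room temperature in degassed water under nitrogen. Use enough volume for a few equivalents of hydroxide per chloride, replace the solution two or three times, for 30 to 60 minutes each, and wash promptly with degassed water.

If even dilute KOH damages it, try a near-stoichiometric amount of tetrabutylammonium hydroxide in methanol, or accept partial exchange. For CO2 work, bicarbonate exchange followed by gentle heating under vacuum is another route worth testing.

I wouldn't try to rescue this batch with acid, which is likely to attack the framework too. Keep it as a reference for spotting the impurity.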